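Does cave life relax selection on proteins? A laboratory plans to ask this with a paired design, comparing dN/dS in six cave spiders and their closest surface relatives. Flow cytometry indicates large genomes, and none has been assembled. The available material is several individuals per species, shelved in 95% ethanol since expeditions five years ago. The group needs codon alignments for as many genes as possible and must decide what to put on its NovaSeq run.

Consider how coding sequence reaches a read. Genomic libraries sample mostly noncoding DNA, whereas a living cell has already spliced its exons together in mRNA. Strong ethanol then removes water, which probably slows RNA decay. Some molecules still break, but different copies break in different places, and an assembler needs only overlaps. Scarce material can be amplified.

It follows that the shelved spiders should be tried for RNA first. They can supply thousands of shared genes, with BUSCO recovery near 90%, possibly counting fragments.

To maximize input, blot a whole animal and grind it over liquid nitrogen, retaining another as a voucher. To limit losses, extract with 900 µl of TRIzol and 8 µl of glycogen. Choose extracts by their overall Bioanalyzer Pico profiles, amplify cDNA with a low-input protocol, and sequence Nextera XT libraries. Assemble with Trinity, remove foreign transcripts, and assign orthologs with HaMStR before aligning codons.

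This reasoning cannot predict which vials will fail, so test a few, including the oldest, before filling the run.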